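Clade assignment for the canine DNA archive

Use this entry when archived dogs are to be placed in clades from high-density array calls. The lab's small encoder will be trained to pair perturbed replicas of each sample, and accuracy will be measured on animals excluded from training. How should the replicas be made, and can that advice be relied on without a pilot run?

1. Flip alleles first, because masking alone makes about four times the errors. Convert homozygotes to heterozygotes, and heterozygotes to either homozygote evenly.
2. Draw each replica's rate uniformly from near zero to 0.99, since unrealistic rates are tolerated.
3. Mask only as a supplement, because increasing it won't close the gap.

Those points are dependable for dense dog panels with a small convolutional encoder, but aren't established for other encoders or populations.

4. Confirm our setup by testing flipping, masking and both on excluded dogs. Retain flipping if it wins beyond seed variation, and otherwise select the most accurate.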